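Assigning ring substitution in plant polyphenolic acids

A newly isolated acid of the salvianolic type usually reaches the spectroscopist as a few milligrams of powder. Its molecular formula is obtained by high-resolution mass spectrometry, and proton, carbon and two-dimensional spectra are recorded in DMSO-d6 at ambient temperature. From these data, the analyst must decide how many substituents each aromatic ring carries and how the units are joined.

Counting visible protons gives only the minimum number of C–H hydrogens. Certain aromatic and oxymethine resonances, along with their carbons, may broaden out of sight while neighbouring lines remain narrow. Taking the count literally therefore exaggerates substitution. Exchange between conformations or hydrogen-bonded states is a possible but untested explanation.

Start with the balance: missing H = formula H − observed C–H − exchangeable H. A shortfall must not be assigned automatically to hydroxyl groups. If the assignments already satisfy the formula, no extra work is needed. If both proton and carbon counts are about half those expected, consider symmetry.

Otherwise, add a few microlitres of D2O to the sample and count again. Although this addition is normally used to remove OH signals, the important peaks here are those that appear. Where gaps remain, obtain HSQC and HMBC spectra near 328 K, then try methanol-d4 or acetone-d6 if necessary.

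These conditions have been established for few compounds. Accept a substitution pattern only when the formula balances and each coupling has its partner.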